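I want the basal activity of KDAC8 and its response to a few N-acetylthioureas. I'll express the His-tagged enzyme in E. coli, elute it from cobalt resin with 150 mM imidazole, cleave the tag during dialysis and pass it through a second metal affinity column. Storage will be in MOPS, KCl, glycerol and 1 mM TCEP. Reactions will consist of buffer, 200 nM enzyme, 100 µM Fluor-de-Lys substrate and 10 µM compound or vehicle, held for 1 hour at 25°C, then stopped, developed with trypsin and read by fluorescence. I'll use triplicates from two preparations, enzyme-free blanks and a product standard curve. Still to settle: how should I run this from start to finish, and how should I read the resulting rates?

Your purification could conceivably leave some active sites without metal, lowering the apparent basal rate. However, KDAC8 binds zinc very tightly, whereas imidazole and TCEP are comparatively weak competitors, and the imidazole is dialysed away. Filling 200 nM enzyme also takes only the sort of trace metal common in buffers. Without EDTA, substantial loss is unlikely, and a modest inactive fraction would cancel from compound-to-vehicle ratios. I would not add zinc routinely, because excess inhibits KDAC8.

Substrate supply deserves a quick calculation. You have 500 substrate molecules per enzyme, so 10% conversion in an hour corresponds to about 0.014 per second. That is a plausible basal rate, but severalfold activation could bend the progress curve and understate the effect. Compound depletion is negligible at a fiftyfold excess over enzyme.

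Your plan should therefore work as it stands. Use chelator-free buffers, dialyse out the imidazole during cleavage, collect the second column's flow-through, check purity and concentration, and freeze single-use aliquots. Assay in one buffer near pH 7.5–8 with matched DMSO at about 1% or less. Preincubate enzyme with compound for ten minutes and start with substrate. Sample initially at 0, 15, 30 and 60 minutes, keeping the hour if product rises linearly and conversion stays below roughly 15–20%. Stop with excess SAHA, around 100 µM, develop with trypsin to a plateau, and read alongside identically treated blanks and standards, including some containing compound.

Subtract the blanks, convert fluorescence to product, and divide by time and enzyme concentration. For example, 10 µM product gives 0.83 per minute. Report the vehicle value as basal activity at 100 µM substrate, which is probably well below saturation and so is not kcat. Express each compound relative to vehicle within each preparation. Reproducible ratios above one indicate activation on Fluor-de-Lys, while ratios near one mean no effect at 10 µM. Extending either finding to natural substrates requires an unlabelled peptide.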